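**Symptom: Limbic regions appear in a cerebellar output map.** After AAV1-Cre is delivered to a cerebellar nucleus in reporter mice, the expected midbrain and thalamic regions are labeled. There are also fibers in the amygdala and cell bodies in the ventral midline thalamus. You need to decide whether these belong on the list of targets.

Most people recheck the injection boundary and repeat the surgery. Neither settles the matter. Virus can escape a well-bounded site, apparently along the superior cerebellar peduncle, and infect the surrounding parabrachial neurons each time. These then label their own targets, including reuniens and the amygdala.

**Diagnosis:** Search the full ipsilateral parabrachial nucleus, out to its external lateral part. Reporter intensity will not help, since very little Cre saturates it. With GFP-tagged Cre, hold imaging settings constant and compare nuclear GFP there with the core and ventrolateral thalamus. Resemblance to the core points to infection, while dim nuclei fit synaptic transfer.

**Remedy:** Reject animals with substantial parabrachial infection or heavy labeling of its pathways. Note minor infection in those you keep, and test whether the limbic signal rises with it. List doubtful regions as unresolved pending retrograde confirmation. Make future injections small and dorsal, at the risk of missing real outputs.

**Limits:** The route is inferred, and no rejection threshold is validated. Independently established targets are little affected.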